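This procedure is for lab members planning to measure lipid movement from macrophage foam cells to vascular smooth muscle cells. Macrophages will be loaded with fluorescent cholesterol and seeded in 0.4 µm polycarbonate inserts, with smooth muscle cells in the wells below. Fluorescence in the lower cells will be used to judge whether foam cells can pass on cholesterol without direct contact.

1. Test unfiltered conditioned medium from the labeled macrophages alongside every insert experiment. Medium can deliver lipid label that an insert misses, as it does from neutrophils to dormant colorectal cancer cells. Support is qualitative and confined to that pair, with the cause undetermined, so this arm checks whether foam cells do likewise.

2. Apply the final donor wash and probe-only medium to separate wells, because stray dye can imitate transfer. Fix any carryover first. A clean wash does not exclude subsequent leakage.

3. If the formats disagree, pass half of one medium batch through 0.4 µm polycarbonate, and compare the halves at matched volumes and times. Do the same with probe-only medium, and try larger-pore inserts. Signal lost from probe-only medium suggests adsorption or aggregates. Loss from donor medium alone shows retention without identifying a carrier. No loss directs you to dose and timing.

4. Check macrophage viability and confirm with isotope-labeled cholesterol, since debris or free dye could make the medium falsely positive.

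5. Record contact-independent transfer if either format passes these checks. If only the insert has been run and it is negative, test the medium before concluding anything.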